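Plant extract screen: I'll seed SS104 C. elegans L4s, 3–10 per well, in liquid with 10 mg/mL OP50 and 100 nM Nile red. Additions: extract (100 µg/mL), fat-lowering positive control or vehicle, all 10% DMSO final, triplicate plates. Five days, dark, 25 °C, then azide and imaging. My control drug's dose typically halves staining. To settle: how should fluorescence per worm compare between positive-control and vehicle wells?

If I imagine this screen giving a wrong answer despite matched wells and consistent triplicates, I have to look for something done to every well. The solvent stands out. A halving of staining assumes living, feeding worms that take up Nile red and respond to the drug, and these will spend five days in 10% DMSO.

That is about 1.4 M. Worm assays normally use around 1% or less, and a few percent already impairs pumping, development and survival during prolonged exposure. L4s might tolerate a brief dose of 10%, but over five days at 25 °C I expect most to die or become severely incapacitated. Matching the vehicle doesn't rescue the comparison, because the solvent removes the physiology on which the drug acts.

Would I notice? Possibly not, because azide leaves every worm motionless before imaging, and SS104 is sterile at 25 °C, so absent progeny would give no warning. The worms needn't be dark either. Damaged animals can take up dye passively and autofluoresce, so I could collect plausible numbers from carcasses. Those numbers would mostly reflect permeability and decay.

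I therefore expect no dependable twofold difference. Positive-control and vehicle wells will probably show similar, erratic fluorescence from dead or dying worms, and the extract wells will be equally uninterpretable. I would reduce final DMSO to 1% or less throughout, for example by diluting a 10 mg/mL extract stock in DMSO 1:100 to give 100 µg/mL. Before screening, I would run vehicle and positive control alongside solvent-free wells, checking movement and pumping before adding azide. Under those conditions, the control should give roughly half the vehicle fluorescence.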